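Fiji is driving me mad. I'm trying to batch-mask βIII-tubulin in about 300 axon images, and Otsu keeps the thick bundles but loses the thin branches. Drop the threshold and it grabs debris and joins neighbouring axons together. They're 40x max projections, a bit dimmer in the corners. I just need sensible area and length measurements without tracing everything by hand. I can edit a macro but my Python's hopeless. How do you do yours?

I'd flatten the background and enhance the thin branches before thresholding, because bright bundles pull Otsu too high.

Run Subtract Background (radius about 50 pixels), then Tubeness with sigma near a thin axon's half-width, around 1 to 2 pixels (enter it in calibrated units). Threshold with Triangle or Li, and remove debris using Analyze Particles, starting at a minimum of 50 pixels and circularity of 0 to 0.3.

For length, use Skeletonize and Analyze Skeleton, summing the branch lengths. Tubeness distorts widths, so take area from a Phansalkar local threshold on the background-subtracted 8-bit image. Touching axons won't separate reliably, so report totals per field.

Tune on ten varied images with the Macro Recorder running, then batch with fixed settings and save overlays. If that fails, train Labkit, which needs no Python.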